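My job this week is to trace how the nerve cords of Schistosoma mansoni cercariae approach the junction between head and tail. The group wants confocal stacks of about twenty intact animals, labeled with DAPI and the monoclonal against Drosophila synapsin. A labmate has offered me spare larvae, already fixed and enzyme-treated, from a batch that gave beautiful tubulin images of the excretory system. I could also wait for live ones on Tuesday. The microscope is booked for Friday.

The cords in a confocal stack are a record of epitopes that survived preparation and were then reached by antibody. A blank stretch could mean no nerve, no access or no remaining epitope. That matters when my whole question is where the cords run.

The spare larvae went through Proteinase K, which harms synapsin staining, presumably by digesting its epitope. Their beautiful excretory labeling is beside the point. Protonephridial cilia stay bright after five minutes at 2 µg/mL, a treatment that often eliminates tubulin labeling of nerves. I will wait for live animals and keep protease away from them.

On Tuesday I will mix the suspension vigorously, one to one, with 8% formaldehyde in artificial pond water, giving 4%. Fixation will last 2 hours instead of the usual 20 to 25 minutes. I will rinse in PBSTx, which is PBS plus 0.3% Triton X-100, letting the animals settle between changes. Next come 20 minutes in 1% SDS in PBS, on the bench so that it stays in solution. After another PBSTx rinse, I will block for about 2 hours in PBSTx with 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20. The primary goes on overnight at 4 °C.

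On Wednesday I will wash for upwards of 2 hours and leave them in fluorescent secondary, diluted 1:400, overnight at 4 °C. On Thursday I will wash, add DAPI and mount.

I should see nuclei surrounding the cephalic neuropil, longitudinal cords and commissures in the head, and two tail cords. For weak signal, my fallback is a reserved aliquot given peroxidase-conjugated secondary at 1:100 for 2 hours at room temperature, a 2-hour wash, and fluorescein tyramide at 1:50.

Support for this recipe is qualitative, and the individual roles of long fixation and SDS are unknown, so I will keep both. Staining a few of the spare larvae in parallel will show me how the preparations differ.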